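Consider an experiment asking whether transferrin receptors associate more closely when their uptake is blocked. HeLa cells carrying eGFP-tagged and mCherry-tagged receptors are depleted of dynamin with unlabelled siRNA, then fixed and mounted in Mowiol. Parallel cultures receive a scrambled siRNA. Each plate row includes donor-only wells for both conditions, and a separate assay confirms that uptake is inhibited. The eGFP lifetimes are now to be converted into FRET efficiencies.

Blocking uptake can corrupt lifetimes when the blocking agent emits light. Dynasore, for example, can remain after fixation and rinsing, adding a fast decay that imitates FRET and that a treated donor reference cannot reliably cancel. Here dynamin was removed with unlabelled siRNA, so no fluorescent inhibitor entered the sample and no drug correction is needed.

Use the ordinary calculation, E = 1 − τDA/τD, where τDA and τD are the lifetimes with and without acceptor for the same row and condition. Then compare depleted and control cultures across replicate wells.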